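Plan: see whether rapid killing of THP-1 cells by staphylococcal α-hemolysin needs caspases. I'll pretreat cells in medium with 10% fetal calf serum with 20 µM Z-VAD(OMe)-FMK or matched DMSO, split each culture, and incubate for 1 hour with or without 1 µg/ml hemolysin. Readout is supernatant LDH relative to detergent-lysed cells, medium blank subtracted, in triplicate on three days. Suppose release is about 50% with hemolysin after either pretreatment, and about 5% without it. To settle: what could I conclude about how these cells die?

Your inference depends on Z-VAD working inside the cells. The methyl ester is cell-permeant, inhibition is irreversible, and 20 µM is a usual effective dose in serum-containing medium, given roughly 30 to 60 minutes of pretreatment and continued presence. Residual caspase-1 can cleave enough gasdermin D to cause lysis, so incomplete inhibition deserves thought. However, it would have to leave killing essentially untouched. At one hour and 50% release, your assay is well below its ceiling, and even slowing a required step should show some protection. Hemolysin also damages membranes itself, so hidden caspase activity is the less likely explanation.

Z-VAD can divert cells into necroptosis, but your inhibitor-only wells stay at 5%, and a substitute pathway matching the original killing within an hour would be quite a coincidence.

You could reasonably conclude that hemolysin causes rapid, lytic death that probably does not require caspases, which argues against apoptosis or classical pyroptosis as the necessary route. Caspases may still be activated alongside it, and LDH does not identify which necrotic mechanism operates. Showing that the same pretreatment suppresses nigericin-induced LDH release in primed cells would make the claim firmer.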